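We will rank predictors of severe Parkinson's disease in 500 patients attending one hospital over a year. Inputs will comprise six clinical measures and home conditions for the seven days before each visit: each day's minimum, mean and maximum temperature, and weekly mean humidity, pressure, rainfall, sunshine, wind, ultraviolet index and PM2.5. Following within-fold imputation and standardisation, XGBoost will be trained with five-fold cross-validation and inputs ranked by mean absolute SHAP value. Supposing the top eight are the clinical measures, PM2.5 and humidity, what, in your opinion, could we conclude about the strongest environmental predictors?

SHAP divides each prediction among the input columns, so a column's rank depends partly on how many others carry the same information. Here temperature occupies 21 strongly correlated columns, whereas PM2.5 and humidity have one each. XGBoost can use almost any temperature column for a given split, scattering the credit among them.

That imbalance is large enough to reverse the ranking. For illustration, a total temperature contribution three times that of PM2.5, spread evenly, would leave each temperature column with only a seventh of PM2.5's score. Cross-validation and standardisation do not remove this dilution.

To compare exposures fairly, sum the signed temperature SHAP values within each patient before taking the mean absolute value, or refit with one weekly temperature summary. Then check how much held-out performance falls when each exposure is removed as a group.

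As planned, you could conclude only that PM2.5 and humidity were the highest-ranked individual environmental columns. You could not call them the strongest environmental predictors, because temperature could outweigh both without appearing in the top eight.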